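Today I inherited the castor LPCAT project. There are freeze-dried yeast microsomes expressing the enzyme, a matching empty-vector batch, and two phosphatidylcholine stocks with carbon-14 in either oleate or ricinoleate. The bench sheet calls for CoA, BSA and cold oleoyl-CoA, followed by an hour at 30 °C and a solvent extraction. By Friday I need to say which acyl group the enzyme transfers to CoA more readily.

The usual readout is aqueous acyl-CoA, and its flaw is that it requires both products to last the hour. Mine will not. Thioesterases in these membranes split ricinoleoyl-CoA around five times as fast as oleoyl-CoA before BSA is even added. BSA widens the gap by protecting mainly oleoyl-CoA, and the cold pool cannot stop the loss. I would call the enzyme oleate-selective while pouring its main product into the solvent waste.

So I will keep everything. The chloroform layer goes onto a TLC plate for counting each free acid. The aqueous layer and protein precipitate get three chloroform washes, then saponification, acidification, extraction, separation and counting. For each acyl group I will add the two dpm values, subtract the matching empty-vector sum and divide by specific radioactivity. The ratio of those totals is my answer.

Could a phospholipase account for the free acid? I will include tubes with enough DTNB to exceed all free thiols and scavenge the CoA. If release depends on CoA, only traces of either product should remain.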